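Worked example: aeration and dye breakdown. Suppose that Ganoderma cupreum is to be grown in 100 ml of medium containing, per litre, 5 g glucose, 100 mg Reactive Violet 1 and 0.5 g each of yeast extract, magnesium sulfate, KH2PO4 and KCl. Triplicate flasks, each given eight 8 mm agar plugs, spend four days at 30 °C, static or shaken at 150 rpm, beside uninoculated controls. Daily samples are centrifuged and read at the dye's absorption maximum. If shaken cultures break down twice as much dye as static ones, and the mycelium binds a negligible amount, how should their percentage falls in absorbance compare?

At a fixed wavelength and path length, absorbance is proportional to dye concentration, provided readings are within the instrument's linear range. Reactive Violet 1 owes its colour to a conjugated azo system, and breaking that system removes the strong visible band. Centrifugation clears the mycelium that would scatter light, and since binding is negligible, the pellet takes essentially no dye with it.

For each flask, the percentage fall is 100 × (A₀ − Aₜ)/A₀, where A₀ is the starting absorbance and Aₜ is the absorbance on the sampling day. The uninoculated controls show whether any fading occurs without the fungus.

Could a change in pH lower the absorbance while leaving the dye intact? The medium is weakly buffered, and a fungus growing on glucose may well acidify it, perhaps to roughly pH 3 to 5. The uninoculated flasks would not share that change. For it to matter, however, the chromophore would have to change its protonation state substantially over that range. This is a sulfonated textile dye made to hold its shade. Its sulfonate groups remain ionised, and its azo group needs much stronger acid to become protonated. Any small spectral shift would also have little effect on a reading taken at the top of a broad band. Acidification should therefore be minor beside the loss of colour from breakdown.

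Both sets of flasks start at 100 mg per litre, so equal amounts destroyed correspond to equal percentages. For illustration, if static cultures break down 35 mg per litre and shaken cultures break down 70, their absorbances will fall by about 35% and 70%, leaving 65% and 30% of the starting values.

The shaken cultures should thus show about twice the percentage fall in absorbance of the static cultures.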